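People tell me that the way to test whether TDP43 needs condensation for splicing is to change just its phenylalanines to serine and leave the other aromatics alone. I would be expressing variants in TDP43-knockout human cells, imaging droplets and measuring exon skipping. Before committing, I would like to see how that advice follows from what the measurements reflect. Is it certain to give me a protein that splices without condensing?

It works in HEK-293T cells, on the CFTR exon 9 reporter and on endogenous ATG4B, DNAJC5, GPSM2 and ITPR3. It is not guaranteed for other cells or targets.

Start from what a splicing defect reflects: any effect of losing droplets, plus any other effect of the substitutions. It can be assigned to droplets only if the second part is negligible.

Replacing all the aromatics flanking the conserved helix impairs reporter skipping almost as much as deleting the C-terminal domain. But replacing just the two tryptophans with serine substantially impairs the reporter while droplets, though more liquid, still form. The second part is therefore not negligible, and the broad mutant fails at least partly for that reason.

Replacing only the phenylalanines with serine blocks visible condensation and largely preserves splicing. It follows that this mutant tests the need for bulk condensation. The tryptophans could still sustain submicroscopic assemblies on RNA, so it does not test all self-association.

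The procedure follows from this.

1. Make the phenylalanine mutant, keeping the tryptophans, tyrosine and helix.
2. With GFP in place of the RNA recognition motifs, score droplets against nuclear fluorescence 24 hours after transfection.
3. Measure reporter splicing with full-length protein in knockout cells, beside wild type and a C-terminal deletion at matched expression.
4. Assay endogenous targets by RT-PCR in stable lines with 2–4 µM nuclear TDP43, because all-aromatic mutants that fail on the reporter retain substantial activity there.

For a different cell type or transcript, compare unrescued knockout cells with those given wild type or the mutant at matched expression. If only wild type rescues, seek another noncondensing mutant before blaming condensation.

For the established cells and targets, go straight ahead with the phenylalanine mutant, expecting a small reporter deficit and roughly wild-type cryptic exon skipping.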